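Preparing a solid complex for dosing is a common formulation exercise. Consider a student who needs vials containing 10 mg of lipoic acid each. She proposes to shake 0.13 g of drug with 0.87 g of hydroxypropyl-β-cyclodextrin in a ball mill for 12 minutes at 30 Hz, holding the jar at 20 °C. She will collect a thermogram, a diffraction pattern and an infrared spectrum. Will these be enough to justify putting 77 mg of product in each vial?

Evidence about physical form does not establish drug content. Powder milled under these conditions can show no melting peak, weak diffraction and a displaced carbonyl band while lacking roughly one third of its lipoic acid. The student's vials might therefore hold nearer 7 mg than 10 mg. The deficit is not known precisely enough to offset by calculation, and whether the drug degrades or remains on the milling surfaces is unresolved.

The preferred preparation is spray-drying, which conserves practically all of the drug. The same 0.87 g of cyclodextrin is dissolved in 50 mL of water, and the 0.13 g of lipoic acid is dissolved into it at 40 °C. This solution is fed at about 4.4 mL/min, with a 120 °C inlet and a target outlet of 54 °C.

Content is then verified by dissolving several portions in 1:1 methanol and water for HPLC, using a C8 column at 215 nm. Values well above 100% call for troubleshooting. Once full content is confirmed, the student should weigh 77 mg per vial and store the vials in darkness.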